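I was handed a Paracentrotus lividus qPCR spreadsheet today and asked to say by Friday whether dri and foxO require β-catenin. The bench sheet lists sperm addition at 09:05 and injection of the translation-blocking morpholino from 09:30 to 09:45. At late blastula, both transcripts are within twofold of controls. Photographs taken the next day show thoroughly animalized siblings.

A quick verdict of "independent" would misclassify two genes that need β-catenin. These embryos translated it freely for at least 25 minutes, and the morpholino spares whatever was already made. In this species, roughly 20 minutes' worth activates skeletogenic genes to about control levels, even in embryos that end up animalized, so the photographs cannot reassure me. That timing is borrowed from photorelease, and I should check it for injection. I will inject unfertilized eggs, inject siblings at 25 minutes, and repeat the qPCR. Loss in the first group alone will mean dependence that brief production satisfies.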